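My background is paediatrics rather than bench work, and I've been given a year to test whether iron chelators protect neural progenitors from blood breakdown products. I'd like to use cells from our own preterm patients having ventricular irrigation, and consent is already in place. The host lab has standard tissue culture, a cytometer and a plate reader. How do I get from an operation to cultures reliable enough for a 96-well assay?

I'd bank cells from each infant and run the assay on thawed, matched passages. Allow two to three months for the first bank, practising on a commercial neural stem cell line meanwhile.

- Ask the surgeon for the first 10–20 mL of bloody CSF before irrigation, as it tends to give cultures much richer in CD133-positive progenitors than the washout does. Keep washout separately as a backup, and process within two hours.
- Spin at 300–400 g for ten minutes. Cultures establish without red-cell removal, but if blood prevents attachment, lyse in ammonium chloride for five minutes and wash twice.
- Plate on Matrigel in DMEM/F12 with N2, B27, 20 ng/mL each of EGF and FGF2, 10 ng/mL LIF and 2 µg/mL heparin. Feed the next day, then every two days, passaging with Accutase at 80% confluence.
- Around passage 3, check CD133, SOX2, nestin, differentiation and mycoplasma, then freeze about ten vials in 10% DMSO. Bead-sort for CD133 if cultures are very mixed.
- Seed about 10,000 cells per coated well, filling the edge wells with PBS. Titrate hemin across roughly 1–100 µM to kill half in 24 hours, then add deferoxamine across a similar range.

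Include vehicle and chelator-only wells, since chelation itself slows proliferation. Use antioxidant-free B27 during the assay, because the standard version can mask injury. Hemin interferes with optical readouts, so wash before an ATP assay and confirm with cell counts. Aim for four to six donors, using first-draw cultures throughout and treating each donor as one biological replicate.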